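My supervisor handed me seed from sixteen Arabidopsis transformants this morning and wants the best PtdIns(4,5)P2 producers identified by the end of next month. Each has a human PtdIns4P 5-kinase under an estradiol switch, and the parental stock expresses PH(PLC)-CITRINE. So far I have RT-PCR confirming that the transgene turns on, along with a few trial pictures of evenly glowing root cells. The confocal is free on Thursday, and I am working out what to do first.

It is tempting to look for bright cell edges on Thursday and be done. But what would I conclude from a root without them? This probe can miss virtually the entire increase in Arabidopsis roots, for reasons that remain unclear. Plenty of free probe in the cytosol is no guarantee that it reaches the new lipid. Brefeldin A might bring out weak recruitment, but it disturbs trafficking and phosphatase localization, so I cannot screen with it. The RT-PCR only tells me about RNA.

That leaves measuring the lipid itself, with no line dropped beforehand.

1. I will book the isotope room, or else ask a partner lab for labeling or phosphoinositide mass spectrometry. Sixteen lines plus the parent, with and without estradiol, in three replicates, makes a minimum of 102 samples.
2. Each sample will be three seedlings around six days old, fed 10 µCi of ³²P-orthophosphate for about 20 hours. Their lipid extracts go onto thin-layer plates for separation and phosphorimaging.
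3. I will convert the PtdInsP2 and PtdInsP spots into fractions of the labeled phospholipid total. For both fractions, and for PtdInsP2/PtdInsP, I will divide the estradiol value by the mock value.
4. A line stays if its baseline is parental and both its PtdInsP2 and its ratio go up reliably beyond whatever the parent does. I will pencil in a twofold rise, which is only a working guess, and revise it once I see the noise.
5. The survivors get several estradiol concentrations and exposure times, to confirm that PtdInsP goes down as PtdInsP2 goes up. I will settle on the briefest exposure that works, as 12 hours can already harm roots.

Later, the microscope can show whether a differently colored PH(FAPP1) leaves the plasma membrane as PtdIns4P is used up. That would back up the extracts, but it is not calibrated for ranking. When I hand over the shortlist, I must explain that my numbers average whole seedlings and combine isomers.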